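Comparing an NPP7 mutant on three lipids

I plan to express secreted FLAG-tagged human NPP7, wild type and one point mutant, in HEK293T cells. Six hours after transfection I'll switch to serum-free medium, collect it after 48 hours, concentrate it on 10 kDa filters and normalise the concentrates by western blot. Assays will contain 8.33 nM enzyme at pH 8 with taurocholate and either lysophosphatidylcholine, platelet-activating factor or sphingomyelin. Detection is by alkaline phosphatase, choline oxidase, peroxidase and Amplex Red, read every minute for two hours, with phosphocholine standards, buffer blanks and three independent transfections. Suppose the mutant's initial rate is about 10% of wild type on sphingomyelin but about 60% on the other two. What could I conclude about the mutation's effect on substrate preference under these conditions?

Let's start with what makes the signal. NPP7 releases phosphocholine from all three lipids, phosphatase converts it to choline, and the oxidase and peroxidase turn that into fluorescence. We therefore have the same readout for each substrate. Since one mutant concentrate goes into all three assays, an error in western normalisation scales them together and cancels when we compare the ratios.

Could something else in the medium supply the signal? Buffer blanks would miss a host enzyme such as autotaxin, which releases choline from lysophosphatidylcholine. But suppose the mutant were really at 10% on everything. To lift it to 60%, background would have to make up over half of the wild-type signal on both lysophosphatidylcholine and platelet-activating factor, while staying below a tenth on sphingomyelin. That is a lot to ask of serum-free HEK293T medium against overexpressed NPP7 under its preferred bile-salt conditions. Leftover choline from the medium is not concentrated by the filter, and would give a small early burst. A mock-transfected concentrate would confirm this, but I wouldn't expect it to change the result.

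We should also ask whether the coupling enzymes cap the wild-type rate and flatter the mutant. They would have to do so specifically on the two lysolipid-like substrates, although sphingomyelin is a good NPP7 substrate. With nanomolar enzyme, coupling reagents in the usual excess and readings every minute to find the linear phase, that is unlikely to create so large a gap.

So we can conclude that the mutation shifts preference away from sphingomyelin by about sixfold (0.6/0.1) relative to each of the other lipids under these conditions. It selectively impairs sphingomyelin hydrolysis while modestly reducing the other two activities. These rates don't tell us whether binding, turnover or access to lipid in taurocholate micelles has changed, or whether sphingomyelin is now the slowest substrate in absolute terms.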